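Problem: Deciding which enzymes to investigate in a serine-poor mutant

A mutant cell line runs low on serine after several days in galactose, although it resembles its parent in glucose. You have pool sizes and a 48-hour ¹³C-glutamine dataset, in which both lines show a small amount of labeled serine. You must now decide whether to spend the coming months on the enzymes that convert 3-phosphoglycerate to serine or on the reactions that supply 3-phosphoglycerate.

Remedy: Get a stronger precursor signal before committing, since glutamine barely labels 3-phosphoglycerate. Pipette concentrated [U-¹³C₆]glucose into the galactose cultures without changing their medium, and quench at 10 and 30 minutes. The tracer can differ from the growth sugar because a block built over days can persist for those minutes.

If 3-phosphoglycerate labels well and equally in both lines, but mutant phosphoserine and serine lag, pursue the converting enzymes. Equal product labeling cannot exclude a rapidly reversed block. Supporting evidence is sparse, so look for corroborating 3-phosphoglycerate buildup in unpulsed cells.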